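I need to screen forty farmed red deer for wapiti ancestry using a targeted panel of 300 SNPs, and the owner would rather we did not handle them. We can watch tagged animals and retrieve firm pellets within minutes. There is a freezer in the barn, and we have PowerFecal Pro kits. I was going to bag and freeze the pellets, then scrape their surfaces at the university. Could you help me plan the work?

The most valuable change is to wash the deer cells off each pellet before anything is frozen. Scraping frozen pellets can leave more than half the panel blank, however fresh they were. A wash can perform nearly as well as tissue, probably because it samples the entire surface and leaves most plant matter behind.

1. Fill wide tubes with 800 µL of CD1 each.
2. In the paddock, add one pellet and shake so that it tumbles without breaking. Simply standing it in buffer achieves little.
3. Take the pellet out, chill the liquid and get it to −20°C quickly.
4. Transport it frozen and, within a month, put the liquid directly into the kit's first step.

Support for this comes from koalas, so try a few deer first. Use that pilot to fix a shaking time and force for everyone. Score each sample as uncalled loci divided by 300, because DNA yield also counts microbes and forage, and confirm that duplicate pellets give matching genotypes. Soft, clumped dung would need its own test.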